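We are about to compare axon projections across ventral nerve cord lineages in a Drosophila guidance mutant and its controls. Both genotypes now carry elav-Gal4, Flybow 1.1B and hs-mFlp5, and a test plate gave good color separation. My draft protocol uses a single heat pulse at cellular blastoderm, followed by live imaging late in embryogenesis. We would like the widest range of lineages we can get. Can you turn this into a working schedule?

Run two cohorts per genotype, pulsing one at stages 5–8 and the other at stage 11. Neuroblasts seem to recombine after delaminating, so a blastoderm pulse alone would supply few examples of NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 or NB6-4.

Make hour-long collections at 25°C. Immerse sealed plates at 37°C, initially for 28 minutes, and tune the duration to keep clones distinct. Treat the first cohort at 2.5–3.5 hours old, then give it 16–18 hours at 14.5°C and 5.5 hours at 25°C. Treat the second at 6–7 hours old, then give it 20 hours at 14.5°C and 2 hours at 25°C. Image both at stages 16–17.

Compare genotypes within the same cohort, scoring early lineages in the first. Take care with absent axons, because the oldest neurons often escape labeling. An NB4-2 clone without RP2's projection is expected even in controls. Check control clones against dye-filled reference lineages before calling anything a defect.

The mechanism is an inference and coverage isn't guaranteed, so track recovery in each genotype and retime pulses toward the delamination of underrepresented neuroblasts.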